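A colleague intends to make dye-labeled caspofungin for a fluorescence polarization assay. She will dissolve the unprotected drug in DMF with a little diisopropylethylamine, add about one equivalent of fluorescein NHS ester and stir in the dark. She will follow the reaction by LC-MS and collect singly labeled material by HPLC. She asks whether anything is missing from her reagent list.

Her list is complete. Caspofungin labeling can stall when a propargyl derivative is joined to fluorescein azide using copper without a ligand, even after Boc protection. For that chemistry, one includes 2,2′-bipyridine and checks against a ligand-free sample, because experience differs from lab to lab. Her dye is an NHS ester, which reacts directly with a free amine to form an amide. No copper takes part, so bipyridine would have no catalyst to assist. She should run the labeling as written and collect the singly labeled fractions.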